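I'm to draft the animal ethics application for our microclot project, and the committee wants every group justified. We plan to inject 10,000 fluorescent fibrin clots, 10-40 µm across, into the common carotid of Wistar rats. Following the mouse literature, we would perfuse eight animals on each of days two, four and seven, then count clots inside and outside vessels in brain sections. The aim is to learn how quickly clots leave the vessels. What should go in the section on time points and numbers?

Each count comes from a brain fixed at one moment, so I can only score what is still visible then. In Wistar rats, clots like ours can be undetectable in vessels and parenchyma a day after a successful injection. The mouse schedule could spend 24 animals on blank sections, which would prove neither clearance nor extravasation.

I'll therefore request a pilot first, with a few rats at 1 hour and a few at 24 hours. Their clots will be mixed with polystyrene beads of another colour, as few as we can reliably find.

Missing beads will mean fixing the injection. Beads without clots at one hour will mean checking the label and sampling sooner. If clots vanish between the two times, we'll stain for fibrin to detect label loss and sample early. Only if they persist will we extend the series.

The application will specify fibrin sampling at about one hour, plus separate 15-25 µm bead groups on days one, three and seven for bead extravasation. I'll budget for one failed injection in five.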